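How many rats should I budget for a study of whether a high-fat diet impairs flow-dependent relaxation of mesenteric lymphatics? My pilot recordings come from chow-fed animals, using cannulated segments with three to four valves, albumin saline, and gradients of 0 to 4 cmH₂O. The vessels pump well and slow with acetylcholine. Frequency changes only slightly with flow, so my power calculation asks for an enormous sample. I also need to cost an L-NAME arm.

Your segments have three to four valves, and in plain albumin saline even healthy ones rarely show flow inhibition at those gradients. Length probably keeps shear too low, which acetylcholine cannot reveal. You are calculating the power to detect loss of a response your controls barely have, so redo the pilot before budgeting.

Switch to two-valve segments. Most respond, with frequency dropping by about half. Record at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O for two minutes each, and accept vessels recovering at least 75% of baseline amplitude within ten minutes at 3/3. Repeat after 20–30 minutes in 100 µM L-NAME, so the blocker arm can use the same vessels.

If length is essential, 1 mM luminal L-arginine usually brings out inhibition, but you would be comparing enhanced responses between diets. It also often overcomes L-NAME, so cost separate, unsupplemented short segments for blockade.

The expected effect size rests on little data. Base your animal numbers on the mean and between-rat variation from your new pilot.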